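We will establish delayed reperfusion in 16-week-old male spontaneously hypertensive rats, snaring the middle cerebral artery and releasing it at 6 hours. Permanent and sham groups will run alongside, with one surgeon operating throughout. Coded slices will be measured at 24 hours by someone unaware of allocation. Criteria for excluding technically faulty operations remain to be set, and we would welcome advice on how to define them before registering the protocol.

Biased measurement by someone who knows the groups is the familiar danger, and coding the slices deals with it.

Take more care over any rule that declares an outcome impossibly large. The natural limit would be the damage from a supply that is never restored. Yet restoration can be destructive in itself, and this may emerge well after its benefit has faded. A limit drawn from your permanent group could thus reject sound late-release operations as surgical trauma. You would lower the mean, shrink the variance and discard the very injury that you hope to model.

A correctly performed release can exceed permanent occlusion. In this model the two agree at 2 to 4 hours, but at 6 hours infarcts can be about 1.5 times as large, perhaps because blood re-enters leaky vessels. Since experience varies from one laboratory to another, pilot the comparison yourselves.

Base exclusions on events recorded at surgery, such as a torn vessel, incomplete occlusion or no visible reflow, and set no volume cutoff. Match anesthesia and feeding, and check glucose before release. Calculate volume indirectly, and report swelling as the contralateral to ipsilateral hemisphere ratio. If the late group comes out larger, look for increased swelling and undamaged shams before faulting the surgeon. If the groups match, verify that the arteries reopened.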